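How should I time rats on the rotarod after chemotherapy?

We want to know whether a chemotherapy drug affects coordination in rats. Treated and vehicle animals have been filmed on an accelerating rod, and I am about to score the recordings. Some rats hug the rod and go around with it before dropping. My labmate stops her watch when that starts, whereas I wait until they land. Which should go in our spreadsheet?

Her timing could erase a real drug effect, and yours could label trouble holding on as poor coordination. Groups can differ mainly after the clinging starts.

For each trial, record the first full passive rotation, the fall or time limit, and the rotation count. Walking time ends at that first rotation, or at the trial's end if there is none. Subtract it from the total, then compare both portions between groups. Shorter walking fits impaired coordination. Similar walking, with earlier falls and fewer rotations, suggests less ability or motivation to hang on.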